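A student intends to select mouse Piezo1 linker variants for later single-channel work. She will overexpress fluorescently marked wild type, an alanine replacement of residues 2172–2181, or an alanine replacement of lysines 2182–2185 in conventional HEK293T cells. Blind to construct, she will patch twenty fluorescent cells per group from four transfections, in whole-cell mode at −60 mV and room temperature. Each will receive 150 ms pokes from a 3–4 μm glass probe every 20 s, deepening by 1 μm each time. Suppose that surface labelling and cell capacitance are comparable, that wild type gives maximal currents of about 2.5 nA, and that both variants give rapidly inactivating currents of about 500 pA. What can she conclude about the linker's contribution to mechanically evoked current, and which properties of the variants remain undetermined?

Conventional HEK293T cells express some Piezo1 of their own, which could make a dead variant look active. However, their native poke currents are usually tens of picoamperes at most, roughly a tenth of the 500 pA seen here, so background cannot reasonably account for these responses. Both variants therefore form mechanically activated channels, with about 20% of wild-type current. Given comparable surface labelling and capacitance, both linker segments are needed for a full response, although neither replacement abolishes it. Maximal whole-cell current cannot distinguish lower unitary conductance from lower open probability, reduced mechanical sensitivity or fewer activatable channels. Both variants merit single-channel recordings with pressure–response curves.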